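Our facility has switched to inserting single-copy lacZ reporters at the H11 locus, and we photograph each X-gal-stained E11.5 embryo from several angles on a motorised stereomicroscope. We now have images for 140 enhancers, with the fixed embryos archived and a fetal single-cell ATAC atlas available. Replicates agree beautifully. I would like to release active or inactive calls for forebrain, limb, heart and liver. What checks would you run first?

The most valuable check is to section livers that you currently score as negative. Targeted insertion reduces position effects, but every replicate has the same anatomy. The liver's own colour and its place just below the heart probably conceal staining, so several clean-looking embryos can agree on the wrong answer.

First, score liver and heart independently in your images, regarding every blank liver as unconfirmed.

Second, make a shortlist containing all heart-positive enhancers and those accessible in liver. For the latter, take each enhancer's strongest overlapping ATAC peak, normalise for depth, log-transform, and calculate z-scores across cell types. Flag those whose top score falls in a liver population, counting erythroblasts. Accessibility predicts activity only modestly, so it should choose specimens and never supply the call. Keep candidates on the list however clear their photographs look.

Third, request xylene-free embedding in writing, because xylene can remove the X-gal precipitate. Starting from 70% ethanol, program 20-minute baths of 80% ethanol, 95% ethanol and 100% ethanol three times, followed by 50:50, 80:20, 90:10 and 100:0 paraffin:alcohol. It is sensible to omit xylene from dewaxing and mounting as well.

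Fourth, take 5 µm sections across heart and liver. Record bright-field images without counterstain, and use haematoxylin and eosin for anatomy.

Fifth, verify that known staining survived, and compare with a nontransgenic embryo. A positive liver needs intracellular blue on two or more sections. Inspect sinusoidal erythroblasts as well as hepatocytes.

Finally, obtain agreement from two independent embryos, the convention for targeted integration, cutting another when you discover a domain. Release positive/scorable counts with the method used, and mark uncut negative livers "not detected in whole mount".

There is no established miss rate with which to correct the uncut remainder. Nor is there evidence that your forebrain and limb calls need routine sectioning.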